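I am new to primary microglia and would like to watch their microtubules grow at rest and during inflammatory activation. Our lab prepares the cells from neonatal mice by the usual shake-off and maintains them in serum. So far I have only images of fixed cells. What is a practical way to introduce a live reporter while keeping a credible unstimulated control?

Start with off-the-shelf AAV-DJ, which labels this type of culture within two days. Planning around mRNA, or a specialized capsid and five to seven days of expression, adds effort that these cells are unlikely to need.

Obtain a single-stranded vector in which CBh drives an eGFP-tagged plus-tip-binding peptide. Grow the cells on collagen IV-coated glass in DMEM, 10% FBS and 10 ng/mL CSF-1. Multiply the cell count by 5 × 10^4 and divide by the titer in genomes/mL to get the milliliters of virus to add. Film two days afterward, no later than four days from plating. The signal should be modest and similar between cells, as comet tracking requires.

Your control should show no detectable inflammatory induction. Verify that by running Nos2, Ptgs2 and Il1b qPCR with and without virus, including LPS as a positive control.

Not every lab gets the same outcome, so test each lot across threefold steps around this dose. Count the labeled cells and use the least virus that yields trackable comets.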